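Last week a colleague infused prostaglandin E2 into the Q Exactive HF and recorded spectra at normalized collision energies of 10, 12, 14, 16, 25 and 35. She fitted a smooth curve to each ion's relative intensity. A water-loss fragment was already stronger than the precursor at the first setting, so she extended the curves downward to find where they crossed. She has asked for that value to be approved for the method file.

The crossover should be recorded as unresolved. On this instrument, mediator spectra often stop changing below a setting of about 18, so her four lowest points may represent a single condition. Curves extended beneath them have no support.

She should compare replicates at 10, 18 and 20 to locate the edge for this compound. If only 20 differs, she should keep 10 as the lone plateau point and add 22, 24, 27, 32 and 40. She can then refit without points below the edge and quote predictions only above it.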